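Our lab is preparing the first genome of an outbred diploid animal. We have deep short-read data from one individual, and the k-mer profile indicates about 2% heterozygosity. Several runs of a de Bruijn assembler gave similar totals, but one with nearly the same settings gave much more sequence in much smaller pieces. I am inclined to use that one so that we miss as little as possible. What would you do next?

Picking the longest run could count many regions twice while missing others entirely. Shattering can add roughly half to a heterozygous assembly through redundant fragments, though the amount needs checking in your data.

For every run, align your reads, drop duplicates, and calculate depth and called SNPs divided by assembly length. Separated alleles each recruit their own reads, so expansion pushes heterozygosity below your 2% and depth below the expected coverage. Collapse raises both locally. Choose a contiguous run near your k-mer estimates of size and heterozygosity, because length filtering cannot repair a shattered one.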